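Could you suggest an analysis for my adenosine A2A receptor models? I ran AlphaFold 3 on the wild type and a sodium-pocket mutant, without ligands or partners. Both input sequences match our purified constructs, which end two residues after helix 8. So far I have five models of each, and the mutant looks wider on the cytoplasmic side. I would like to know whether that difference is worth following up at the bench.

Most people would first measure the opening in the models as they come, and here that is the right choice.

Extra preparation is needed when the input includes a long, disordered C-terminal tail. AlphaFold 3 can put that tail in the empty G protein cavity, where it may hold the helices apart despite its low confidence. Such a receptor has to be predicted again without its tail. Your sequences end two residues after helix 8, so there is no tail to reach the cavity. Keep your inputs and proceed as follows.

1. Enlarge each set to about 100 models, using 20 seeds with five models each. Five models say little about a distribution. Use identical settings for both proteins.

2. Confirm that the transmembrane bundle and helix 8 are folded, and note whether the N-terminus enters the ligand pocket.

3. In every model, measure the Cα distances from 3.50 to 6.36 and from 5.58 to 8.47, in generic numbering. Add two distances across the ligand pocket, using the same residues throughout.

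4. Draw one two-dimensional histogram for the cytoplasmic pair and another for the pocket pair. Mark experimental active and inactive A2A structures on both.

5. Compare the mutant with the wild type. A shift toward the active references that recurs across seeds deserves an experiment. If the distributions largely coincide, your first impression may have been sampling noise, although the predictor can also miss a real effect of a mutation.

6. Test any shift with a conformational sensor or a G protein recruitment assay at matched receptor expression.

Describe the outcome as a hypothesis. The fraction of open models is not an equilibrium population, and the structures used in training can influence which state the predictor favors.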